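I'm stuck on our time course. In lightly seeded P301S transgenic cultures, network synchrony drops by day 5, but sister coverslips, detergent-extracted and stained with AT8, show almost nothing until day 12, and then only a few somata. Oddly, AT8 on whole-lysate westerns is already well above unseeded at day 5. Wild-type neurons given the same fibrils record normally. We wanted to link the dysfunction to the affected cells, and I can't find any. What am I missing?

You're probably washing the evidence away. Whole lysate retains soluble phospho-tau and small assemblies, while extraction leaves mainly mature inclusions, which would explain the week's lag. This early staining varies between culture systems and may not cause the dysfunction, so check both.

At days 3, 5 and 12, fix seeded and unseeded sisters in 4% PFA before permeabilising, then stain for AT8, MC1 and MAP2. Examine neurites closely, since somatic counts miss early pathology. Also blot day 5 Triton-soluble and pellet fractions, with phosphatase inhibitors. A mostly soluble increase supports extraction loss, whereas a pellet increase suggests small neuritic aggregates you've overlooked. Seeded wild types control for input fibrils.

If seeding raises unextracted AT8, image calcium on gridded coverslips, fix immediately and correlate each cell's AT8 intensity with its network participation. Score diffuse or punctate staining above the unseeded baseline separately from inclusions, and compare negative neighbours with unseeded transgenics, since they may be impaired too. If the signal is mostly axonal, use sparse fluorescent filling to trace it to its cells.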